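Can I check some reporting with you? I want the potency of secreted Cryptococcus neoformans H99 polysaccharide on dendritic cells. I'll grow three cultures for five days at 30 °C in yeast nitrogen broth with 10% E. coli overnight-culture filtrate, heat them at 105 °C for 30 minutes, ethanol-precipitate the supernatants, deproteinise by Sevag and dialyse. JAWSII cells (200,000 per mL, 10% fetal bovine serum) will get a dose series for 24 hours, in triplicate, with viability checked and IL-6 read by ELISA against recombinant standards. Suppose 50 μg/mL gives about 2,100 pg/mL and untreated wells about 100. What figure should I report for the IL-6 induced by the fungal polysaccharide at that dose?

E. coli culture filtrate carries lipopolysaccharide, which largely survives 105 °C, precipitates with ethanol, can persist through Sevag extraction and stays inside dialysis tubing. So it will follow your polysaccharide. JAWSII cells in serum respond to nanograms per mL, and just 0.01% contamination at your dose would be 5 ng/mL. That could explain the entire response.

You therefore can't report any figure for the fungal polysaccharide. The net 2,000 pg/mL belongs to the mixed preparation. I would regrow without filtrate, process uninoculated medium alongside, and measure endotoxin with a glucan-insensitive assay. If the filtrate is essential, include it in that blank and retest after endotoxin removal.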